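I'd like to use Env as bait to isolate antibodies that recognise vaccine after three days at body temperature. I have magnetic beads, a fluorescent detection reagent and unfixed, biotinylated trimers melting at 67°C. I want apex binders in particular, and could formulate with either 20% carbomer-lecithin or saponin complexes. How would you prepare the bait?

Your bait has to survive a long incubation, and anything that deteriorates while waiting makes its partners seem absent. Shortened proteins can break down in cell extract during bead experiments, possibly through the proteasome, and falsely appear unable to bind. Losing trimer would similarly make you miss real apex antibodies.

At 37°C, carbomer-lecithin can erase detectable binding within three days, even with trimers as thermostable as yours. Nobody knows the mechanism, but the CD4-binding site goes along with the apex, so expect total loss. Use saponin complexes, which leave about half the binding after a week. Before selecting, check the incubated bait against untreated trimer with antibodies to both sites, and confirm its band on a native gel.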